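Seeing retinal neurons survive a gene's deletion, a hasty reader might decide that they can manage without it. But the deleting tool, Rx-cre, can act patchily outside the nasal retina, and survivors may simply have kept the gene.

Similarly, the repressor GAL80 is meant to switch off an introduced gene in selected fly neurons. Some keep expressing it, probably because they make too little repressor, and are wrongly ruled out as causes of a behaviour. Both errors confuse intended coverage with actual coverage.

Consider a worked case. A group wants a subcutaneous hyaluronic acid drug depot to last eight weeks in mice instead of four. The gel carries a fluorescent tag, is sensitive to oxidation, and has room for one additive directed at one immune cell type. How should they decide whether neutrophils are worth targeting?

The customary test, antibody depletion, invites that confusion. Blood is nearly cleared, as nasal retina is, while neutrophils in the depot correspond to the neurons that escape. Coverage alone doesn't predict how much this matters, but in these gels degradation barely slows, probably because a few fresh recruits supply enough oxidant. The group would discard a promising target.

A negative depletion result cannot assign the work to other cells, so the decision should rest on function and recovery. The group should implant gp91phox-deficient mice and controls matched for sex and background, expecting gels to persist without the oxidative burst. They should also sample implants after irradiation and stem cell transplantation, expecting about three stable weeks before neutrophils arrive and breakdown begins. Together, these outcomes would justify targeting neutrophils, while leaving a macrophage contribution possible.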